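Dear colleague,

A microbiologist who inoculates mice with Staphylococcus aureus, and recovers the same sequence type, naturally assumes that the strain took hold. But that typing reads just seven genes, and bacteria already living in the animals can match. Every mouse may score positive although none kept the inoculum.

An immunologist counting CD115-bearing cells from the mouse abdominal cavity as macrophages is similarly exposed. Some that also carry CD11c appear to be dendritic cells, and swell the total. Both workers rely on an identifier that was never shown to exclude everything present. Now consider your project.

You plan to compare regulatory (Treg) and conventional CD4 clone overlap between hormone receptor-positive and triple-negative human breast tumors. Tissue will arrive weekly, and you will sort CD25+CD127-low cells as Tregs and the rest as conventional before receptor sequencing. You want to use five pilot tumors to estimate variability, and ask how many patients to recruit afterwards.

That calculation depends on what your conventional tube contains. Its definition is borrowed from blood, and could admit the equivalent of those resident bacteria or dendritic cells. Treg-like occupants would raise overlap. If their abundance differed by subtype, more patients would only make you surer of a misleading difference.

There is particular, if limited, evidence for such occupants. In breast tumors, CD25+CD127+ cells can resemble activated Tregs despite their CD127, and much Treg clone sharing involves them. Unlike the resident bacteria, they may belong to the process you are studying, possibly as cells undergoing conversion, so retain them.

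Index-sort the pilot, linking staining, transcriptome and receptor. Check FOXP3, CCR8, LAYN and CTLA4 across CD25-negative, CD25+CD127-low and CD25+CD127+ cells, and calculate all three pairwise Morisita–Horn similarities per patient. Base your provisional recruitment figure on the variability of overlap between Tregs and CD25-negative cells, and schedule the same three-group analysis throughout.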